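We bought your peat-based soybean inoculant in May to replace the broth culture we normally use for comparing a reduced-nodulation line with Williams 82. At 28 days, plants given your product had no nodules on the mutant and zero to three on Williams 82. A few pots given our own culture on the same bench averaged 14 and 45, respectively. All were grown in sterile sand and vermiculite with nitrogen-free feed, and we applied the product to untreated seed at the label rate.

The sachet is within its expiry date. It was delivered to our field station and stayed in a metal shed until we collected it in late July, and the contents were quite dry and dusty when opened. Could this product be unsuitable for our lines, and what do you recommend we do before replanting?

The most likely explanation is that the bacteria died in storage. A metal shed in summer can exceed 40 °C, and both heat and drying kill Bradyrhizobium. The peat should feel slightly moist, and the expiry date only holds with cool storage. Unsuitability is unlikely, because Williams 82 nodulates well with standard commercial strains, and your broth controls show that the plants and conditions were fine.

A less likely contributor is poor adhesion, since dry peat falls off seed easily. A strain-specific response in the mutant remains possible, but would not explain the Williams 82 result.

Before replanting, we recommend the following:

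- Replace the sachet, along with any stored beside it. Send us the lot number and a photograph of the seal, since dry contents could also mean damaged packaging.
- Have the new one delivered directly to your lab, and keep it sealed at about 4 to 15 °C without freezing.
- Apply it as a slurry with nonchlorinated water or a gum arabic sticker, dry the seed in the shade, and sow within a few hours. Rinse bleached seed thoroughly first. Two to three times the label rate is sensible in sterile medium.
- Include both lines with fresh product, your own broth and no inoculant, using at least five pots each and separate saucers. Check spare Williams 82 plants at 14 days, when small nodules should be visible.

To confirm the cause, plate serial dilutions of old and new peat on yeast mannitol agar with Congo red, and incubate at 28 °C for 7 to 10 days. Good peat typically contains 100 million to a billion or more live rhizobia per gram. Colonies appearing within two days are contaminants.

If you need to replant immediately, use your broth at about 1 mL per seedling. It is also the better choice if the counts must match earlier experiments, because nodule numbers vary with strain. Either way, start from new seed, as these nitrogen-starved plants will not give a fair comparison.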